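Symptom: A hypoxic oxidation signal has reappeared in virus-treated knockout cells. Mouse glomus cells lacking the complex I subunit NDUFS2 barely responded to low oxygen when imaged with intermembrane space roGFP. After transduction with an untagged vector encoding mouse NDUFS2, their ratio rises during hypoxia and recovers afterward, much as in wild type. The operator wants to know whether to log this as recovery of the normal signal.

Log it as recovery of the usual intermembrane space signal. Such a trace can mislead when the rescue uses a different enzyme, such as matrix-facing yeast NDI1, which restores this signal while turning the normal fall in matrix ROS into a rise. That calls for a matrix probe. Your vector supplies the missing mouse subunit, so the working enzyme is native complex I. Calculate background-subtracted F400/F484, subtract baseline from the value before reoxygenation, and compare with wild type and untreated knockouts. Check the probe with 0.1 mM hydrogen peroxide as usual.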